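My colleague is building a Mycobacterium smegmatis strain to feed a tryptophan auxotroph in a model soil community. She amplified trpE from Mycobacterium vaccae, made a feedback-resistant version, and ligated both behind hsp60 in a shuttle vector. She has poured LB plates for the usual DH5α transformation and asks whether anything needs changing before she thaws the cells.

Electroporate the desalted variant ligation directly into M. smegmatis, and plate the whole recovery. Verify the colonies there by junction PCR and by sequencing amplicons of the promoter and full insert. DH5α expresses genes from hsp60, so it may accept her wild type yet give no correct variant, probably because the uncontrolled enzyme is toxic. She cannot rely on LB or the missing partner subunit to prevent that. The evidence is slim and her system is an extrapolation, so she can check by trying a little of both ligations in DH5α.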